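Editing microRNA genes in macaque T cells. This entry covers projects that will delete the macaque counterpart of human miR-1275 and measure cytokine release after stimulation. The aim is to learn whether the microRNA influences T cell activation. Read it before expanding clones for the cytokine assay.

1. Search a complete macaque assembly for candidate sources. Human miR-1275 and miR-4466 match both chromosome 6 and ribosomal repeats that older assemblies mostly lack. The miR-1275 stretch is transcribed in macaque T cells too, though it may yield nothing mature.
2. Measure mature RNA in parental cells and two sequence-confirmed complete deletions, with a spike-in and blank. Deletion removes miR-1275's RT-qPCR signal in human MCF-7, but laboratories' findings differ.
3. Investigate persistent signal, since it identifies no source. Use the clones if a clear parental signal drops to blank.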